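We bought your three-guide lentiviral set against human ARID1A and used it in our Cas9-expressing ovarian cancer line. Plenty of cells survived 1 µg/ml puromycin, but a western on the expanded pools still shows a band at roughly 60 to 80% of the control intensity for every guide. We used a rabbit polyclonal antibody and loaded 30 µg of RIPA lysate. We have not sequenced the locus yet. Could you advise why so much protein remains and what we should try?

With all three guides behaving alike, the likeliest cause is weak or patchy Cas9 activity, since puromycin selects only for the guide vector. Please first amplify about 500 to 700 bp around each cut site from the pools and parental cells, then analyse Sanger traces with ICE or TIDE.

- If indels are scarce, test Cas9 with a GFP reporter or a validated control guide. Below about 70% knockout, reselect for Cas9 or use a high-activity clone. Also confirm that 1 µg/ml puromycin kills your uninfected Cas9 cells within three to four days. If not, run a kill curve and check that the Cas9 construct doesn't already confer resistance.
- If Cas9 works but wild-type or in-frame alleles dominate, knockout cells were probably outgrown, as ARID1A loss slows some lines. Reinfect and blot at day 7 to 10.
- If frameshifts exceed about 70%, suspect antibody cross-reactivity. ARID1A runs at about 250 to 270 kDa, so use a low-percentage gel, a knockout-validated monoclonal and an ARID1A-deficient control such as TOV-21G. Your loading amount is fine.

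If editing remains low, electroporating Cas9 protein with synthetic guides bypasses the line's own Cas9. For complete loss, isolate two or three clones and verify each by sequencing and western. Should a control guide edit well while ours do not, please send us the traces and lot number.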